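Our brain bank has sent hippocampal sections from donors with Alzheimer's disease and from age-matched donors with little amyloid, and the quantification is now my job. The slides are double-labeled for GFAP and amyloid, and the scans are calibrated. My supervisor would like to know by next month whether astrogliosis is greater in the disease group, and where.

Plaques are focal, so I should expect patchy staining. If astrocytes between plaques lose GFAP, overall stained area could hide the reactive patches or even rank the disease group lower. That concern comes from mice, where findings are mixed and increases are more common. I'll have to test it in this tissue.

My plan is to make one mask per scan at a fixed threshold and measure it twice, first intact and then after removing small objects with Analyze Particles. Watershed and hole filling stay off. Each area, summed per donor, divided by summed region area and multiplied by 100, gives total and clustered coverage respectively. I'll present the pair for each subregion as well as the whole hippocampus, because opposing changes could cancel.

Human astrocytes are larger, so the mouse cutoff of 1400 µm² is only a first guess. I'll settle on pilot scans a size that excludes most solitary cells. Overlays and nearby settings will test the result, and the amyloid channel will tell me whether clusters really surround plaques.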